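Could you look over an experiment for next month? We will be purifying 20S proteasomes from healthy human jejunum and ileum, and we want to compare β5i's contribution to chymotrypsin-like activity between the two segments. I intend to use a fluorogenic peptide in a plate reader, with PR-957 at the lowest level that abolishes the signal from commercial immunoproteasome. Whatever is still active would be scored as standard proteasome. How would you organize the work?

Start with a calibration plate. Intermediates can account for 30–50% of proteasomes in healthy small bowel, and the purified β1–β2–β5i form requires more PR-957 for complete inhibition than immunoproteasome. Your planned level may inflate the standard score in either segment. The excess would be that intermediate's share of activity times the fraction of it left unblocked.

Using your peptide, run dilution series on standard proteasome, immunoproteasome, the β1–β2–β5i intermediate, and a defined mixture of standard and intermediate. Include another intermediate series containing a β1 inhibitor, to learn whether the surviving cleavage depends on β1.

If your planned level fully blocks the intermediate, keep it. If it does not, try 1 µM with a 30-minute pre-incubation at 37°C and adjust from there, remembering that high doses inhibit standard β5. An acceptable dose spares the standard reference and removes from the mixture the activity that the intermediate gives when assayed alone.

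Use that dose for both segments. If no dose qualifies, or the leftover responds to the β1 inhibitor, compare the segments with a β5i activity probe.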